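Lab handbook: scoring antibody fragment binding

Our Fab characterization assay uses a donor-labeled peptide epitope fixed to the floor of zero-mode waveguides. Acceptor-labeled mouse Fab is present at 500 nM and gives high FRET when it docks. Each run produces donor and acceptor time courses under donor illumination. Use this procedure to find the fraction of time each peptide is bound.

The customary FRET efficiency cutoff overcounts binding, because Fab stuck to the well adds acceptor signal even under donor illumination alone.

1. Drop donor blinks and bleached frames, because they resemble docking.
2. Measure each peptide's median unbound donor intensity, D0, because illumination differs among wells.
3. Calculate A × (D − D0)² from the corrected acceptor (A) and donor (D), because docked Fab lowers the donor and stuck Fab does not.
4. Mark frames bound above one threshold separating baseline from clear docking events. Set it anew for every trace, because the score depends steeply on brightness.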